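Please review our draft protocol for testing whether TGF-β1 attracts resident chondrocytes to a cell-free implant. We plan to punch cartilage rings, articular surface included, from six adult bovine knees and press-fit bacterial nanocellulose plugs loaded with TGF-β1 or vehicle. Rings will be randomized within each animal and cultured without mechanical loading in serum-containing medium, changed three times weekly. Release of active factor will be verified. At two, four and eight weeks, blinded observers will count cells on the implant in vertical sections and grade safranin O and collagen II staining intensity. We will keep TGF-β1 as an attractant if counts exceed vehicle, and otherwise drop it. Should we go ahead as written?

Much of your design holds up. Randomizing within animals handles donor variation, blinding protects the counts, and verifying active release rules out an inert implant. The lack of loading limits extrapolation to a joint but affects both arms equally.

Your decision rule, however, assumes that cell number on the plug tracks attraction. That requires cells to be equally free to leave the cartilage in both arms, and to multiply equally once they arrive. Adult chondrocytes are enclosed in dense matrix, and outgrowth comes mainly from cut edges and the superficial zone, helped by matrix breakdown during culture. TGF-β1 promotes matrix synthesis and protease inhibitor production. Vehicle rings could therefore loosen and shed cells onto the plug, encouraged by serum, while treated rings stay intact and retain theirs, though results on this differ between laboratories. You would count fewer cells with TGF-β1 even if it attracted every cell that was free to move. Stronger safranin O staining might hint at this, but could not tell you whether attraction also occurred.

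A higher count is ambiguous too. TGF-β1 can alter chondrocyte proliferation in serum, and a single extra doubling before your first sample at two weeks would mimic twice the recruitment. Later samples will not resolve this, since growth accumulates while release declines.

Both effects follow from exposure to the factor, whereas attraction depends on where it comes from. You can test that by comparing loaded plugs with vehicle plugs in rings given TGF-β1 in the medium, at an exposure approximated from your release data.

I would not go ahead as written, because the rule carries a real risk of discarding an attractant or keeping a mitogen. Add that medium-dosed arm, and include continuous EdU labeling up to the two-week harvest to assess division. Call TGF-β1 an attractant if loaded plugs recruit more cells than the medium-dosed arm and proliferation cannot explain the excess, and do not drop it solely for failing to beat vehicle.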